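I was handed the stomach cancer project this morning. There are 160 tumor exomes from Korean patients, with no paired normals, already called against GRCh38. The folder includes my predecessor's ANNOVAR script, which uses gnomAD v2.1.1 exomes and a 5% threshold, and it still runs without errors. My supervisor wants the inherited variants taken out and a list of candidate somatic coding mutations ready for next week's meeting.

Ordinarily I would rerun the script, trusting any big database to measure common alleles precisely, but that precision applies only to alleles it contains. A widespread insertion with no entry would pass straight through and look like a hotspot.

So my priority is the release. I will normalize the calls, attach current East Asian frequencies and leave missing values marked as missing. A variant goes if it exceeds 5% anywhere among gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes and a Korean panel.

I should allow for tens of percent more removals from the upgrade, with smaller gains from the other sources. That expectation is not widely tested, so I will run both releases on the same calls and compute 100 × (new removed − old removed) / old removed.

Anything still highly recurrent gets checked in a second local resource. I also need to inspect database quality flags for the extra removals and mark candidates where most carriers have allele fractions of 40–60%. Without normals, I cannot call any survivor confirmed.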